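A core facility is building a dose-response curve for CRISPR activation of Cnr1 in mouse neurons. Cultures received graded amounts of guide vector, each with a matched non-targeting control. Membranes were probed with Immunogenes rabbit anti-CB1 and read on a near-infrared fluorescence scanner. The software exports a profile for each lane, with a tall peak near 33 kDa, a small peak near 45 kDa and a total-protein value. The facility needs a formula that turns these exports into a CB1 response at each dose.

Integrate each peak separately, and designate 45 kDa as the primary readout in advance. The reason follows from how the signals add.

Let the loading-normalized control areas be U for the upper peak and L for the lower. Activation multiplies them by F and G, so the combined ratio is:

R = (FU + GL)/(U + L).

Writing f = U/(U + L) gives R = fF + (1 − f)G.

Disappearance in a knockout establishes that both signals require Cnr1, but does not force G to equal F. With this antibody in well-activated mouse neurons, expect F around two to five and G near one. Therefore:

R ≈ 1 + f(F − 1).

If f were 0.1 and F were 4, whole-lane integration would return 1.3, and the tall peak would return 1. Only the upper area divided by its own control mean recovers 4.

Report both ratios. The derivation assumes linear detection, so verify that with diluted lysate. Results differ among laboratories, so confirm the responsive peak in independent cultures and check activation with another antibody.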